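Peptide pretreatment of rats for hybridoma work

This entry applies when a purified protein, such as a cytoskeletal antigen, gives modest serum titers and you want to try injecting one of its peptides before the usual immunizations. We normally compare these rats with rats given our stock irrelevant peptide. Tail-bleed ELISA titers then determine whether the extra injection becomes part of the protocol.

1. Prime an additional, concurrent group with adjuvant only. Irrelevant peptides can depress later titers roughly threefold, making a useless pretreatment look helpful.
2. Complete identical protein immunizations in every group. Clean homology searches and negative post-priming assays cannot establish that our stock peptide is inert.
3. Compare log10 titers with Tukey intervals, adopting pretreatment only if it exceeds both controls. Beating the stock peptide alone could reflect suppression.
4. Record the stock peptide's difference from adjuvant alone. The warning rests on limited mouse evidence, so rats need their own check.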